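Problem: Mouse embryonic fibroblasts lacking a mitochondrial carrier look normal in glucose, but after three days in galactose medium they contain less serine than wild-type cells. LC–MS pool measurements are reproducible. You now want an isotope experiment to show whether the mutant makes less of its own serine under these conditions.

Solution: Keep the galactose culture, but trace with a brief dose of glucose. Labeled galactose enters glycolysis slowly, and labeled glutamine barely reaches 3-phosphoglycerate (3-PG). Glucose labels it within minutes, and a defect built up over days can outlast that exposure.

1. At 72 hours, pipette concentrated [U-¹³C₆]glucose into the existing medium without washing. Use the lowest dose that labels 3-PG well in a pilot.
2. Quench at least three wells per line at 10 minutes and three more at 30.
3. Measure 3-PG, phosphoserine and serine. Correct for natural abundance, then divide M+3 by the sum of M+0 through M+3.
4. Confirm strong, similar 3-PG labeling in both lines. If it differs, divide the product fractions by the 3-PG fraction as a rough correction.

Lower product labeling in the mutant places the block after 3-PG. The result is comparative and does not give absolute flux on galactose. The approach has had little validation and could miss a defect that glucose reverses quickly, so check that unpulsed mutant wells show raised 3-PG with low phosphoserine and serine.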